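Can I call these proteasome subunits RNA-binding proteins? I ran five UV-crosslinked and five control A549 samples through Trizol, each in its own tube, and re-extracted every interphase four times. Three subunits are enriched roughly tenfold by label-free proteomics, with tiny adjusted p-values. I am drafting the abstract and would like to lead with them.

That abstract could mistake carryover for binding. Irradiated interphases hold more free protein than control interphases, even after repeated extraction, so nonbinders can be reproducibly enriched. Say "UV-enriched candidates" until you have done two things. First, redo the experiment with SILAC, putting equal amounts of irradiated and control cells together ahead of Trizol to equalize carryover. Second, blot matched portions of the protease-free preparation with and without RNase. A bound subunit gains signal at its expected size once its RNA is removed. Matching bands suggest mostly free protein, without ruling binding out.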